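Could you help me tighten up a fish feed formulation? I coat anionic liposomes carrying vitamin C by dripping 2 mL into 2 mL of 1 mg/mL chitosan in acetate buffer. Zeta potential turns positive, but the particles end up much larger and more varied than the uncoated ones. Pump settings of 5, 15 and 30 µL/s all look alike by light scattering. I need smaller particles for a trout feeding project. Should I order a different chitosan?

The usual move is to dismiss addition rate once several settings agree, but yours may all be slow enough to aggregate equally. Even your fastest takes over a minute. The first vesicles probably turn positive with chitosan, then capture the negative ones still arriving. Try this before ordering anything.

1. Record size, polydispersity index (PDI) and zeta potential for the bare liposomes.
2. Stir the chitosan at about 1000 rpm. Add liposomes at 15 µL/s, at 250 µL/s (eight seconds) or in one quick shot, replicating each. This comparison matters most.
3. Keep the reproducible condition closest to baseline size and PDI. Positive zeta potential only confirms adsorption. Dismiss rate only if the shot also fails to help.
4. If clumping remains, try faster stirring, more dilute liposomes or more anionic lipid. Separately, test chitosan below and above 1 mg/mL. Too little causes aggregation, while more can enlarge particles.
5. Look for clusters by electron microscopy.

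The rate evidence rests on one Eudragit formulation, so your batches must establish the benefit for chitosan.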